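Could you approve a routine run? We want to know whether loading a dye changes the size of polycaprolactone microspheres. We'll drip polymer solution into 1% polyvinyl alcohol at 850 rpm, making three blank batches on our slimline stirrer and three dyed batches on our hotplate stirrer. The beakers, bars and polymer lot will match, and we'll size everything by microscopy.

Your groups differ in hardware as well as treatment, and repeats that never leave one instrument cannot reveal its influence. A motor-coated bead in a laser trap similarly keeps pulling one way, probably because the same motors stay engaged, yet may reverse once repositioned. Each stirrer is one such placement, so you could blame the dye for a machine difference, or overlook a real change.

With PEG-PLGA, limited evidence shows that stirrer models at equal rpm can yield diameters about a third apart. For your polymer that is only a suspicion, but tight triplicates or speed arithmetic won't remove it. Put all six batches on one stirrer. If you need both, make blank and dyed batches on each, and see whether any dye effect holds on both.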